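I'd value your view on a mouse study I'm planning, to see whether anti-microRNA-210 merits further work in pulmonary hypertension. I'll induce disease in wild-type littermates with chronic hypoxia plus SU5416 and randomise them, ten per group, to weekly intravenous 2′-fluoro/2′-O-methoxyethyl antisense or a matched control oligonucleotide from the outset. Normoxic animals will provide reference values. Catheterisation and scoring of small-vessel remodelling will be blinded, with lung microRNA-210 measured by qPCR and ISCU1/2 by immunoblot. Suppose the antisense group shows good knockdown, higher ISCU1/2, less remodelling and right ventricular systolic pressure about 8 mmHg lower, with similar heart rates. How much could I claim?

This reads as on-target protection, since microRNA-210 falls, ISCU1/2 recovers, and pressure and remodelling both improve. Could it be an artefact of SU5416? The antisense would have to blunt the drug's exposure or action in a way the matched control doesn't. Both arms receive the same drug and oligonucleotide chemistry, and nothing suggests sequence-specific interference with a small-molecule kinase inhibitor, so that seems remote. Similar heart rates also argue against deeper anaesthesia explaining the pressure.

The straightforward reading holds. You could claim that inhibiting microRNA-210 attenuates the development of pulmonary hypertension in this model, consistent with ISCU1/2 restoration. That merits further work, with reversal of established disease the next test.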